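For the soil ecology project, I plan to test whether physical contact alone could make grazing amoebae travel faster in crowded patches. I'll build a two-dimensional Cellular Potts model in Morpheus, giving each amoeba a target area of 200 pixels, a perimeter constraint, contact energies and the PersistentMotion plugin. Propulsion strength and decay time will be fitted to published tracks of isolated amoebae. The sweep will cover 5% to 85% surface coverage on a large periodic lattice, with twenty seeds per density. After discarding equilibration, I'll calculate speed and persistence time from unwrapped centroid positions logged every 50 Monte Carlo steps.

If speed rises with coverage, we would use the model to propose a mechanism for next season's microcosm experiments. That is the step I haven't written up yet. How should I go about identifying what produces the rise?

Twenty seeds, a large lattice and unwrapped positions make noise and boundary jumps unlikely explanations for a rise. A fault in the model's rules, however, would repeat in every seed. What exactly is each centroid the centre of? Your constraints control how many pixels an amoeba has and how long its boundary is, but neither requires it to be one piece. A lone cell may hold together because nothing obstructs it. In a crowd, PersistentMotion keeps rewarding forward movement, which could drive fragments between or through neighbours. Speed might then rise because cells evade the very contacts you want to study, and fitting isolated tracks would give no warning.

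So I would save the cell labels on the lattice and plot the fraction of fragmented cells against coverage, joining pieces across the periodic edges. Then I would rerun every density with ConnectivityConstraint, verifying that the added rule has not spoiled the fit to isolated amoebae.

A rise that goes away with the fragmentation should be treated as a simulation artefact. Only if intact cells still speed up would I remove ingredients one at a time to find a mechanism for next season.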